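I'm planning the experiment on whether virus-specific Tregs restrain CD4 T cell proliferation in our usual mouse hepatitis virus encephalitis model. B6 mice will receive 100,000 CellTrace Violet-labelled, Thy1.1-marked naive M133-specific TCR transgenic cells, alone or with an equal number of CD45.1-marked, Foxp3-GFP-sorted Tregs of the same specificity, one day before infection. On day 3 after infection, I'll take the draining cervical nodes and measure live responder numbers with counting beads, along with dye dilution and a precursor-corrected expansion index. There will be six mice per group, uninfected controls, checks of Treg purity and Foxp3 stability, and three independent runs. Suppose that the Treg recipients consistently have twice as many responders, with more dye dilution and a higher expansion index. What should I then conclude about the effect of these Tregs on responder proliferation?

Twice as many responders with more dye dilution would look like enhanced proliferation, and several easy objections would not apply. Bead counts avoid the distortions of percentages, the congenic markers keep Tregs and former Tregs out of the responder gate, and uninfected mice cover division unrelated to infection. Your purity and stability checks also make help from contaminating effectors unlikely. With three consistent runs, I would believe the difference.

The difficulty is what a node contains on day 3. Responders are initially held there while they activate and divide, but after several divisions they regain S1P receptor 1 and leave. Counts in the node can therefore level off or fall while the whole response keeps growing, and day 3 may already be within that transition. If Tregs delay departure, their recipients would retain highly divided cells that control mice have sent towards the blood, spleen and brain. You could see more cells and more dilution even if total proliferation were unchanged or reduced.

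The expansion index cannot settle this, because its precursor correction works backwards only from the cells you recover. Selective loss of the most divided cells lowers all three measurements together, so their agreement is not independent confirmation. A real increase also remains possible, for example if Tregs weaken early viral control and leave more antigen available. Even then, an early lead need not persist as competition for IL-2 and costimulation develops.

I would conclude that these Tregs increase the accumulation of divided responders in the draining nodes on day 3, and that their effect on proliferation remains unresolved. I am confident about that limit, but unsure whether retention would prove to be the explanation. To separate the possibilities, give additional mice in both groups FTY720 from about day 2, after initial recruitment, and confirm that responders are absent from blood at harvest. If the Treg advantage disappears or reverses when exit is blocked, differential departure is the likely cause. If it persists, you would have much better grounds for saying that the Tregs promote early proliferation, directly or indirectly.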